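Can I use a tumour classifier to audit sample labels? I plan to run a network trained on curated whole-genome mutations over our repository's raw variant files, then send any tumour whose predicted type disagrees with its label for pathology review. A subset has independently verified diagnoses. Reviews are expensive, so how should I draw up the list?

Draw it up from fully filtered calls. Raw calls substantially reduce accuracy, so you would pay to review many correctly labelled tumours.

Use your verified subset first. Score it with the same network on raw and filtered calls. If the raw score collapses, don't conclude that the repository is just noisy throughout. Find the substitution and context most enriched relative to the training set, discard only its failed calls, and score a third time.

One removal can win back about four-fifths of the difference while all the other rejects stay in. That is established for a single attention network and whole-genome pipeline, where the culprit is false thymine-to-guanine calls in guanine repeats. Yours could be different or absent.

If you recover most of the difference, ensure the repository pipeline always drops those calls. If no class helps, broad filtering is your remedy. If the filtered score is also weak, check remaining artefacts, mutation burden and cohort differences before ordering reviews.

Then apply all filters, which can gain about five more percentage points, and send the remaining disagreements to pathology.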